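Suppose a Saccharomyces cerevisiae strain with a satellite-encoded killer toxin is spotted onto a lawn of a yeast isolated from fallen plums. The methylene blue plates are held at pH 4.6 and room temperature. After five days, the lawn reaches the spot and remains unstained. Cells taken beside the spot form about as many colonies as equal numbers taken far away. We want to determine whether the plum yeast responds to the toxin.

These observations arise as toxin diffuses into a growing lawn. Arrested growth leaves clearing, dead cells stay blue, and survivors form colonies. A cell that elongates and keeps dividing fills the lawn, stays white and forms a colony, just as an unaffected cell does. The three readouts therefore agree under either explanation.

Separating the explanations requires measuring shape. Suspend lawn cells in buffered saline and, using a counting chamber and a fixed criterion, calculate R = elongated cells / normal cells.

Elongated cells may accumulate late, as a raised white halo, so measure R after extended incubation. Timing is poorly known, so let a known halo-forming pair set the endpoint.

Any spot also consumes nutrients, and nitrogen starvation can raise R. Distant lawn is thus an insufficient control. Add the producer's cured derivative, confirmed to lack both satellite RNA and killing activity.

The relevant contrast becomes D = R(beside producer) − R(beside cured derivative), estimated over about ten independent replicates. A reliably positive D indicates a satellite-dependent response even at full viability, although it does not prove that toxin alone suffices.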